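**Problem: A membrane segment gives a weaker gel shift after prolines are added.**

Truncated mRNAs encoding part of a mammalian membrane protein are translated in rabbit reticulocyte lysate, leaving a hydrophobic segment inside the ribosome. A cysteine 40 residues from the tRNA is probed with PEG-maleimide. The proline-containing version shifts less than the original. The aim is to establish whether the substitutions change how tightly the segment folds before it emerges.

Concluding that the prolines tightened the chain and pulled the cysteine inside may get the direction wrong.

**Possible cause:** The site is probably outside in both versions. Exposed cysteines label only partly, to a limit that varies by construct, and an extended chain can have the lower limit.

**Remedy:** Keep the truncation point fixed and move the cysteine through distances of about 45, 40, 35, 30, 25 and 20 residues. Continue in either direction until you see an outer plateau and an inner floor. Treat all isolated complexes alike, and express the background-corrected shifted band as a fraction of both bands. Scale each version to its own plateau and locate the fall through one half. If the proline version's fall lies nearer the tRNA, it is more extended, however faint its shift.

**Checks:** Buried sites should become reactive after RNase treatment. The evidence for unequal plateaus comes from one bacterial peptide, so inspect your own and run compact and extended standards on rabbit ribosomes. Greater protection alone does not prove a helix.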